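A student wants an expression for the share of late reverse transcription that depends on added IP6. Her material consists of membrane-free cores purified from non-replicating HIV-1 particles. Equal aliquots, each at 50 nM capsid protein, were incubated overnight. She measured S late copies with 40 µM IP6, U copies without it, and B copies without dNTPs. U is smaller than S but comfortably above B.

Most people would subtract background and compare yields, which is correct here. If N cores finish with probability p when supplemented and q otherwise, then S = B + kNp and U = B + kNq, where k is detection efficiency. The dependent share is therefore 1 − q/p = 1 − (U − B)/(S − B).

In enveloped particles given under roughly 2.5 µg/mL melittin, limited evidence suggests that q is inflated, perhaps by lingering membrane, so melittin needs titrating first. Her cores have no membrane, and she can apply the expression directly.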